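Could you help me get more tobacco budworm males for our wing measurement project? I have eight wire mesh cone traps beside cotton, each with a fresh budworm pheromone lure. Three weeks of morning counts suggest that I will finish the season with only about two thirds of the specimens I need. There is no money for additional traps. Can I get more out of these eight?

Try covering four of them in white cheesecloth. In the related corn earworm, males seem to steer by sight as well as scent after dark, and dull wire stands out poorly against leaves. Fresh lures do nothing to correct that. White cloth gives anything from a modest improvement to a severalfold one in earworm, but you need to establish whether budworm responds too.

Cover each cone and its collector with separate pieces so that you can still empty the trap. Use matching cloth and layers, leave the entrance and funnel clear, and center the lure in the entrance. Keep cotton leaves from hiding the traps, and renew the cloth when it gets dingy.

Arrange four pairs, each with one covered and one bare trap, and swap positions within pairs every night. Divide each count by its pair's nightly total so that heavy flights do not dominate the comparison. If covered traps consistently take more than half, and the raw counts agree, cover the rest. Then recheck your collection rate, since an advantage over a neighbor may not translate fully into extra specimens.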